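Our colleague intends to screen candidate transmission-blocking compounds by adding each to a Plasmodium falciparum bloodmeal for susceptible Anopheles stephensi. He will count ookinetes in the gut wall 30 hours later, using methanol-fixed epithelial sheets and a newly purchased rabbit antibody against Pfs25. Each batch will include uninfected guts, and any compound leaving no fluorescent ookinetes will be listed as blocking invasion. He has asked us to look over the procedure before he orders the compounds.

A hasty hit list could credit inactive compounds with blocking invasion, because a stain that misses ookinetes gives the same picture as a perfect drug. His uninfected guts would be blank either way.

Such a failure occurs with another Pfs25 antibody, 32F71, which leaves heavily infected paraformaldehyde-fixed sheets looking empty. The evidence is slight and the mechanism unresolved. Whether a rabbit antibody or methanol does better is not established, so changing both guarantees nothing.

He should first run an infectious feed without any compound. Some of those mosquitoes should go through his exact protocol at 24–32 hours, beside uninfected ones, and the remainder should be kept for day 10 oocyst counts. He can start screening if ookinetes stain within the epithelium and the uninfected guts stay blank. Empty sheets with many oocysts mean the assay has failed. If both are empty, he needs another feed.

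Until it passes, he should call no hits from sheets, and should judge invasion in whole guts cut into 2 µm serial sections and stained with Giemsa.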